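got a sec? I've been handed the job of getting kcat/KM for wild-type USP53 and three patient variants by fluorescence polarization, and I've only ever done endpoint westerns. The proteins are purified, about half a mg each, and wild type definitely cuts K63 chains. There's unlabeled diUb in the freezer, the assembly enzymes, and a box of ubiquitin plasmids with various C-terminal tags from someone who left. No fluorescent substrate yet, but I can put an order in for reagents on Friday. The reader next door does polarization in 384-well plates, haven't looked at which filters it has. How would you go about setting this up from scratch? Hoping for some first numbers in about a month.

I'd make K63 triUb labeled on the proximal ubiquitin, since USP53 prefers longer chains. Before Friday, check the filters and find a plasmid with a single C-terminal cysteine, then order TAMRA maleimide, or fluorescein maleimide if the filters require it. Skip any tetracysteine tags in the box, since their dye, FlAsH, impairs the related USP54, though USP53 may differ.

Spend two weeks making substrate. Label the monomer, desalt, and incubate it in threefold excess over K63 diUb (check yours) with E1, Ubc13/Mms2 and MgATP. Purify triUb by cation exchange.

In week three, confirm by gel that wild type releases labeled monoUb and cuts labeled and unlabeled triUb at similar rates. Then read 20 µL wells for an hour with 50 nM substrate and roughly 0.03 to 2 µM enzyme, including substrate-only and labeled monoUb controls.

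Fit anisotropy decays to exponentials. The linear slope of rate constant against enzyme concentration is kcat/KM. Report upper limits for inactive variants.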